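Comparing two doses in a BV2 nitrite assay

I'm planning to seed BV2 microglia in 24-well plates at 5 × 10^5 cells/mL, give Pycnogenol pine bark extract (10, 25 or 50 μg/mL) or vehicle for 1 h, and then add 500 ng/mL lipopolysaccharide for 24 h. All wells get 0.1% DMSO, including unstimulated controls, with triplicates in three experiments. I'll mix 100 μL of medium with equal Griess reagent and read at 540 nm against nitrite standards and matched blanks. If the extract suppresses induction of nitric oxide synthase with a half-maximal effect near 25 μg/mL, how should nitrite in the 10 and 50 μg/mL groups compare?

Nitrite accumulates over the 24 hours roughly in proportion to the amount of active nitric oxide synthase, so reduced induction should carry through to your Griess readings.

Cell damage at the top dose could also lower nitrite. To account for the expected difference by itself, it would have to remove about half of the functioning cells at 50 μg/mL relative to 10 μg/mL. That is unlikely for this extract at these concentrations in ordinary serum-containing medium, and modest damage would only widen the gap. A parallel cell count or ATP measurement would support the mechanistic interpretation.

The polyphenols could also add colour or consume nitrite once the sample is acidified. Your matched blanks handle the colour, and sulfanilamide in a standard Griess reagent is in roughly hundredfold or greater excess over the extract's phenolic units, so it should capture most of the nitrite. Any loss there, or scavenging of nitric oxide in culture, would again lower the high dose further without reversing the order.

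You should therefore see clearly less nitrite at 50 than at 10 μg/mL. Assuming a Hill slope of one and complete suppression at saturation, the fraction remaining is 25/(25 + dose). After subtracting the unstimulated baseline, that gives roughly 70% of the lipopolysaccharide-plus-vehicle response at 10 μg/mL and 33% at 50 μg/mL, or about a twofold difference. A steeper curve would increase the separation, while incomplete maximal suppression would narrow it.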